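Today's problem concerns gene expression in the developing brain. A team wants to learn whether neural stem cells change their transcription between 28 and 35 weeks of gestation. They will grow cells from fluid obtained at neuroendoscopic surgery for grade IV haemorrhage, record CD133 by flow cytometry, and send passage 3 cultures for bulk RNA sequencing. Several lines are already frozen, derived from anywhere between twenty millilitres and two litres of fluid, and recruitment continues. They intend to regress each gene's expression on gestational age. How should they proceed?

Look at those volumes before you think about regression. Two litres cannot be a baby's cerebrospinal fluid, so it must be mostly irrigation solution. That matters because lavage produces cultures that are around a quarter CD133-positive at this passage, while the fluid present before irrigation produces around two-thirds. Bulk sequencing averages over whatever is in the flask. If the older babies happened to contribute more lavage, a difference in cell mixture could be read as maturation, and identical culture conditions would not protect you.

Begin, then, by tracing each frozen line. Admit it to the main analysis only if it came from the pre-irrigation draw alone. Set aside lavage, pooled and undocumented lines.

For new recruits, have the surgeon take that draw through the outflow channel into a 50 mL syringe, with barely any suction, ahead of the Ringer's solution. Cap it, label it and work it up promptly on its own. After ten minutes at 370 × g, put the pellet, blood and all, onto Matrigel. Feed it DMEM/F12 carrying N2, B27, nonessential amino acids, antibiotics, 20 ng/mL EGF, 20 ng/mL FGF2, 10 ng/mL LIF and 2 µg/mL heparin. Exchange the medium between 24 and 48 hours, and replate at 12,000 cells/cm² at each split.

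Next, confirm what you are sequencing. You want CD45-negative cultures that largely express SOX2, nestin and NKX2.1, with PAX6 low. Record the CD133 percentage too, because even properly collected donors vary widely. Only then fit expression against age, and see whether your leading genes also track that percentage.

Finally, knowledge of these cultures is still preliminary. Grow some lavage separately from a few of your recruits and compare it with their first draws at the same passage. That tells you how much the source matters in your own hands.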